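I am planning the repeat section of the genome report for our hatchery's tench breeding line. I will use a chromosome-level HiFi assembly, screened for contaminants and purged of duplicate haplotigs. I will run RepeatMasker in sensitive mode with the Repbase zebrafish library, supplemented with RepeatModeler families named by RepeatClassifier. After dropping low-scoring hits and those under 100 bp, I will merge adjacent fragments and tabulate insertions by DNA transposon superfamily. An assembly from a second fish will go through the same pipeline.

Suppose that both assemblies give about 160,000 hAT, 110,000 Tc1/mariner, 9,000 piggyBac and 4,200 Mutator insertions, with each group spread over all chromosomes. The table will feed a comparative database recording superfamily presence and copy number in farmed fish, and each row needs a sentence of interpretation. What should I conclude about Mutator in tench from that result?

A count of 4,200 looks too large to be an accident, and several dull explanations do fall away. Contamination is unlikely in a screened assembly with hits on every chromosome. Purging limits double counting of haplotypes, while filtering and merging reduce chance matches and fragmentation. I can be fairly sure these are real tench repeats.

But the database will record that they are Mutator, and none of those steps tests the name. RepeatMasker copies it from the best-matching library entry. RepeatClassifier also names families by resemblance to known repeats, so its agreement may trace back to the same zebrafish annotation. The second fish goes through the same libraries and would reproduce a wrong label just as faithfully as a right one.

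So what earned those entries their label? I haven't looked. Some could be nonautonomous elements, classified tentatively from their ends or target site duplications, with no transposase to support the assignment. Even a correctly named consensus could contain a piece of another transposon or a satellite, and my hits might all match that piece. One or two such entries could generate thousands of long, high-scoring matches across all chromosomes. The same risk applies to the other rows, although a few bad families are much less likely to account for all of hAT or Tc1/mariner.

Mutator-like elements do occur in animals, so their presence is plausible. Convincing evidence would be a tench family encoding a recognizable Mutator-type DDE transposase domain, even a decayed one, ideally with terminal inverted repeats and flanking duplications of about 9 bp. My table contains none of that information.

I will treat both presence and copy number as unconfirmed, and write: "About 4,200 repeat matches were automatically assigned to Mutator in each assembly, but their superfamily identity has not been verified." Before submitting it as present, I will rebuild the consensuses of the families contributing most hits and inspect them for that domain and those ends. Supported families will be counted as Mutator, and the rest will go under unclassified repeats, without implying that tench lacks the superfamily.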